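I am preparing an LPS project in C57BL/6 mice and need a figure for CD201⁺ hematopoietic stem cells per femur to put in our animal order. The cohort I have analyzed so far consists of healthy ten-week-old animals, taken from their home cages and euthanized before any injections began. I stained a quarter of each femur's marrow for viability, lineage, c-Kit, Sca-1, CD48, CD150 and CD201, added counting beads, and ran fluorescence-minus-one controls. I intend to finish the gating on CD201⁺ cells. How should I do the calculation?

Keep CD201 as your final gate, and place its boundary with the fluorescence-minus-one control. Requiring this marker causes undercounting when mice have recently had an inflammatory challenge, as in the first hours after LPS, because stem cells then downregulate it. Your animals were healthy and never injected, so nothing has triggered that drop and your planned analysis is appropriate.

1. Exclude debris, doublets and dead cells. Inspect the time plot and remove any stretch disturbed by a clog, using the same interval for cells and beads.
2. Gate lineage-negative cells, followed by those positive for both c-Kit and Sca-1.
3. Narrow these to CD48⁻ CD150⁺ cells and then to CD201⁺ cells. Use the same boundaries for every mouse acquired with the same settings.
4. Count beads from the ungated events, because the cell scatter and viability gates will usually remove them.
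5. Divide the final gate's events by the bead events and multiply by the number of beads added. This gives the stem cells in the tube. Multiply by four to obtain cells per femur, since you stained a quarter of the marrow.
6. Summarize the mean and spread with each mouse as one replicate. Look at the raw event numbers too, since counting error is about 10% with 100 events and grows as events become fewer.
7. Estimate the mice required as cells needed ÷ (cells per femur × femurs used per mouse × expected recovery fraction). Take recovery from your own isolation procedure, and round the answer up.

Label the figure as Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ CD201⁺ cells per femur in unchallenged mice. It is a phenotypic count of a population that is well enriched for engrafting cells at steady state, and you can obtain it from the files you already have.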